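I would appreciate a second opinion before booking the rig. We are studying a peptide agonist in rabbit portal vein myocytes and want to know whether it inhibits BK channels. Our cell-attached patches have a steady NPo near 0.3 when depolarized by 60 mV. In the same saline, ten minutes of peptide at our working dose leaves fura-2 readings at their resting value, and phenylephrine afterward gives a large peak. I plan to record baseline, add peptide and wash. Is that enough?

The usual approach is the one you describe, and its weakness appears when the agonist mobilizes calcium. The rise stimulates BK channels and can mask inhibition, particularly if there were few openings to begin with. That calls for holding calcium high with ionomycin before adding agonist. Your peptide, however, leaves calcium at rest in cells that can plainly respond, and your baseline offers ample activity to lose. Go ahead with your plan.

First, keep the saline, temperature and peptide dose that you used for imaging, so that the calcium result applies to your recordings. Use your existing pipette solution, form a seal, and apply the same 60 mV depolarization throughout.

Next, record a control period. Three to five minutes is a sensible first guess, provided its early and late portions give similar activity. Perfuse the peptide at an unchanged flow rate, wait for the response to settle, and collect a comparable stretch within the ten minutes you have imaged. Then wash and record again.

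For the analysis, multiply each number of simultaneously open channels by the time spent at that level, add the products, and divide by total time. That gives NPo. Your fractional inhibition is 1 − NPo(peptide)/NPo(control), with each cell counted as one observation.

Alternate these experiments with vehicle applications of equal length to estimate rundown. Measure unitary current in every period as well. The patch voltage includes the cell's own membrane potential, so a change in opening size warns that voltage may explain a change in activity. If you have a receptor antagonist, test it in separate cells against an antagonist-only baseline.

If activity falls more than it does with vehicle while unitary current stays constant, you can report that the peptide inhibits BK channels under your recording conditions.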